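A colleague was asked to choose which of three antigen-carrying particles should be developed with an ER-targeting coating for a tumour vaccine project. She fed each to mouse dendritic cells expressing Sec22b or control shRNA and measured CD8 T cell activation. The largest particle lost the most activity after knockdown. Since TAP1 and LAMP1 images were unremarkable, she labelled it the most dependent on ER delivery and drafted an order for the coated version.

Hold the order until she has measured insulin-regulated aminopeptidase (IRAP) and syntaxin 6 against residual Sec22b in individual cells. Her ranking assumes that the hairpin removed only ER delivery. Yet it can also strip away most storage endosomes bearing these proteins, leaving TAP1 and LAMP1 unchanged. Without IRAP, phagosomes mature sooner and cross-presentation suffers, so her chosen particle might simply be the one most vulnerable to early digestion.

She should co-stain each marker with Sec22b, take unsaturated confocal stacks of at least ten planes under identical settings, and plot the per-cell mean intensities. Preserved markers would make this alternative unlikely. If both decline with Sec22b, she should compare maturation, antigen survival and calnexin recruitment on phagosomes containing each particle, ideally including IRAP-knockout cells. The same ranking in those cells would weaken the case for the coating.

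This concern is plausible but unproven, resting on imaging with a single hairpin that may act off target. Before spending the money, she should test whether resistant Sec22b rescues both the compartment and T cell activation.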